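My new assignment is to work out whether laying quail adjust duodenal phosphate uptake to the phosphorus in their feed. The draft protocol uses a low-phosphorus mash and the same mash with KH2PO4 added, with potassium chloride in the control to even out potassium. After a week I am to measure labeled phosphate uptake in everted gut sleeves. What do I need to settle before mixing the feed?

I should include a third mash, as rich in phosphorus as the supplemented one but matched in pH to the control. KH2PO4 contributes acid that potassium chloride does not, so the draft cannot isolate phosphate.

Rats fed dihydrogen salts can increase their uptake, while with all diets at pH 7.2 their jejunal vesicles show no increase. Since even the rat findings depend on the laboratory, and quail duodenum might do something else entirely, I have to check in these birds.

I will make small batches with varying proportions of K2HPO4 and NaH2PO4, holding phosphorus fixed, and measure them beside both original mashes in identical water slurries. The rodent recipe may not suit our mash, so I will pick the ratio by measurement, balance sodium and potassium, and recheck the pH.

If the original mashes differ in pH, small groups will eat all three concurrently, with the same feeding and sampling hours. The two rich mashes could well give the same uptake. I will call a response adaptation to phosphate only if the matched mash produces it too.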